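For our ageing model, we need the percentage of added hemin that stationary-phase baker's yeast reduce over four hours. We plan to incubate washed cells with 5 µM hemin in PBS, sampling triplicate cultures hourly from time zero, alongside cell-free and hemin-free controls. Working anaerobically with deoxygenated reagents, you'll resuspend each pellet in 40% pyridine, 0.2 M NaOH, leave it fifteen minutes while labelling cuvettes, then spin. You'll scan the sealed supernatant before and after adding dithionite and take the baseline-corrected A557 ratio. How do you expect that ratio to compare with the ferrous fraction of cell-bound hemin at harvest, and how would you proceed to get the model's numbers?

The ratio represents the ferrous fraction at harvest only if extraction preserves the iron's oxidation state. Reoxidation would lower it, but anaerobic handling and sealed cuvettes largely remove that risk. Endogenous heme is covered by the hemin-free control. Ferric hemichrome also absorbs at 557 nm, which can be corrected using oxidized and reduced endpoints.

The harder problem is reduction after harvest. Alkaline pyridine disrupts the cells and releases glutathione, protein thiols and other reductants. High pH converts thiols to reactive thiolates, while pyridine coordination favours ferrous heme. With millimolar intracellular glutathione, even ten microlitres of cells supplies tens of nanomoles, against five nanomoles of hemin per millilitre of incubation. Fifteen minutes without oxygen could therefore reduce much of the hemin that was ferric at harvest.

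The cell-free control lacks these reductants, and the hemin-free control lacks the added substrate, so neither reveals the artefact. Subtracting time zero is also unsafe, because hemin binding and the reductant pool can both change over four hours, and the extraction reaction may already run nearly to completion.

The ratio is thus likely to overestimate the ferrous fraction, possibly approaching one regardless of what the living cells did. It also describes only pellet-associated heme, whereas the model needs a percentage of everything added.

The pyridine assay should be kept for total heme after dithionite, with oxidation state measured before extraction. This means scanning sealed, intact suspensions, ideally with an integrating sphere, subtracting hemin-free cells and fitting ferric and ferrous reference spectra prepared in the same matrix. Scanning the whole suspension includes any reduced heme released into the buffer. A ferric hemin spike, read immediately, should appear as ferric before the method is trusted. The increase in ferrous heme from time zero, divided by the hemin added and multiplied by one hundred, then gives the net percentage reduced.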